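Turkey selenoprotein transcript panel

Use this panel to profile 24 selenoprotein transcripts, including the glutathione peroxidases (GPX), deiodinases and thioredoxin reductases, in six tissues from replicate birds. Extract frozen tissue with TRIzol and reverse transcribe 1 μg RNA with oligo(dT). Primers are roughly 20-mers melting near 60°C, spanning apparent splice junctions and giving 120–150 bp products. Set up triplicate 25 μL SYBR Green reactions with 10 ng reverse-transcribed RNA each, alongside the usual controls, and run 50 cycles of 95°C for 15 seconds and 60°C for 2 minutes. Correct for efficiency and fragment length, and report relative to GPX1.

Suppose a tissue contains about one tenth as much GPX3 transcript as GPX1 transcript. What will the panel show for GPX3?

It helps to start with how much template you have. Ten nanograms of RNA is roughly 500 to 1,000 cells' worth. If GPX1 is present at tens of copies per cell, you might have thousands to tens of thousands of cDNA copies per well, leaving hundreds to thousands for GPX3. That is comfortably above sampling noise, and both should cross threshold somewhere in the twenties or near cycle 30. Primers, at roughly a trillion molecules or more per well, are still in excess then, as are nucleotides. Two minutes is ample for copying 150 bases, and the eventual plateau doesn't affect an earlier threshold crossing.

The main thing I would weigh is that SYBR Green also reports unintended products. To double the GPX3 estimate, they would have to contribute as much signal as the real product at threshold. Fifty cycles gives primer dimers time to appear, but something emerging ten cycles after your target corresponds to only about 0.1% of its signal. Junction-spanning primers disfavour genomic DNA, and even if an apparent junction were misplaced, your no-RT control would reveal the contribution. GPX1 would have to amplify at about a tenth of its normal yield with the GPX3 primers to double the reading, which is unlikely when both primers must recognize a substantially diverged sequence. Melt curves give you a further check.

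Oligo(dT) priming can also underrepresent amplicons far from the poly(A) tail, which PCR efficiency correction won't fix. These are fairly short transcripts from frozen tissue, however, so with intact RNA I would expect a modest bias compared with a tenfold difference.

Your panel should show GPX3 at about 0.1 of GPX1 in that tissue, crossing threshold roughly 3.3 cycles later if both assays are close to full efficiency.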